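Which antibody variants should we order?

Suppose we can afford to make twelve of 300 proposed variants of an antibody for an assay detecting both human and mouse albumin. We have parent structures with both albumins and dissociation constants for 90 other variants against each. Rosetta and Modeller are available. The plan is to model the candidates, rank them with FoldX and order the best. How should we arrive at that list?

Begin with the measurement. A dissociation constant gives the binding free energy, ΔG = RT ln Kd, where R is the gas constant, T is absolute temperature and Kd is in molar units.

A score, however, is calculated from built coordinates. For one builder and one antigen, describe it as

S = aΔG + c + u + e.

Here a is a slope, c is an antigen offset, u is error shared by all models of a variant, and e varies between models. Assuming independent errors, averaging n models gives the correlation

r = a·SD(ΔG) / √[a²Var(ΔG) + Var(u) + Var(e)/n].

Averaging shrinks only the last term. The slope and shared error can depend on the builder, so more models cannot be relied on to rescue a poor pairing. For antibody VRC01 variants bound to two related antigens, replacing Modeller with Rosetta approximately doubles FoldX's correlation, even after averaging. The algebra does not reveal why, or whether albumin antibodies follow suit. If they do, an arbitrary builder choice could waste much of our order.

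The procedure follows.

1. Set aside 25 measured variants, leaving 65 that span the affinity range.
2. Since r can depend on the builder, make ten models per complex with each. Hold template and minimization constant, and apply RepairPDB before FoldX.
3. Since r depends on n, plot the correlation of mean score with ΔG against n. Extend to twenty if it is still growing.
4. Since differences in c can reverse a pooled correlation, analyze each albumin separately.
5. Since extreme variants can dominate r, resample variants with replacement, recompute the builder difference each time, and take the central 95% of those differences.

An inconclusive interval calls for more measured variants. A clearly small difference favors the cheaper builder, with another score if both perform poorly. A clear gap selects builder and score together. Confirm the chosen pair on the 25, use it to rank the candidates for each albumin, and order twelve that rank well on both.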